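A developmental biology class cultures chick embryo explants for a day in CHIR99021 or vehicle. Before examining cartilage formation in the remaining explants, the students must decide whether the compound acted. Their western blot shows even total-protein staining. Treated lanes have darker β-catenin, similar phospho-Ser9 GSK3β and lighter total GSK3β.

**Question 1. Does the lighter GSK3β band invalidate the experiment?**

No. CHIR99021 can decrease the kinase's abundance along with its activity, as happens in SH-SY5Y cells given 10 µM for 24 hours. Insisting on equal GSK3β would therefore exclude responding tissue. The stain shows that loading was comparable.

**Question 2. Suppose total GSK3β halved while phospho-Ser9 stayed constant. What would their ratio show?**

It would double, since 1/0.5 = 2, although the tissue gained no phosphorylated protein. Report both measurements with the ratio. Do not grade the treatment on Ser9, whose phosphorylation the drug does not require.

**Question 3. How should the class reach its decision?**

For each target, calculate (band/stain) in treated explants divided by (band/stain) in vehicle. Accept comparably loaded samples whose β-catenin increase exceeds vehicle variation, using a cutoff from independent pilots, ideally backed by AXIN2 induction. Permit lower GSK3β without requiring it. Its magnitude is poorly defined, and levels in embryos can recover, so check the time point actually used.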